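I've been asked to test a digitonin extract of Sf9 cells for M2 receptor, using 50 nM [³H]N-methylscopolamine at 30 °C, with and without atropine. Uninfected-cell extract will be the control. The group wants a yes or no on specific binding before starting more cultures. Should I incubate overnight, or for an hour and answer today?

An early reading can catch sites before a slow change of state has run its course, and so misrepresent equilibrium. This very preparation overshoots at about 20 minutes, apparently shifting afterward to lower affinity, and levels off from 9 to 21 hours. For a Kd or a site count I'd need about 15 hours.

But nobody wants a number from this test. The overshoot raises the signal from receptor that is present, and it cannot create atropine-sensitive binding where there is no receptor. Waiting would change the height of a positive result without changing the answer. I'll incubate for an hour, compare with the controls and report today.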